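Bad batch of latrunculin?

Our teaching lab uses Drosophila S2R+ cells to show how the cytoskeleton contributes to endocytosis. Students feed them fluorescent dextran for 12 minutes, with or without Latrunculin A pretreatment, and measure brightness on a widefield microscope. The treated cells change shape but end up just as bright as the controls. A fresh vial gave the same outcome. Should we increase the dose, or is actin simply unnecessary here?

Keep the dose and cut the feeding time to one minute. Untreated S2R+ cells lose roughly two-fifths of their dextran in five minutes. Latrunculin lets less in but also lets less out, so treated cells catch up during your incubation. With the brief pulse, expect them to be half as bright or dimmer.

Have students time each dish, using 1–2 mg/mL dextran and identical drug exposure. Another group should load drug-free cells for two hours, wash, and compare minute-by-minute fading with and without latrunculin. Interpret the 12-minute result only once you have both measurements.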